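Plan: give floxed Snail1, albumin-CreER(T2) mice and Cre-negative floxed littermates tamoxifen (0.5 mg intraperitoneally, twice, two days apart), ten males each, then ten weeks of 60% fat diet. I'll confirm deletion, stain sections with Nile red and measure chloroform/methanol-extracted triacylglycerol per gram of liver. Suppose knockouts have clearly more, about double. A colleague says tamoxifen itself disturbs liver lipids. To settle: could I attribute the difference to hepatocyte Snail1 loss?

Tamoxifen can alter liver lipid handling and cause steatosis, so the question is whether it could open a twofold gap between these particular groups. To do that, it would have to reach them unequally or affect one far more than the other for reasons unrelated to Snail1. Both groups get the same injections on the same schedule, and they are male littermates carrying the same floxed alleles and eating the same diet. Whatever the drug does by itself is already included in the control value.

The dose and timing also work against it. Each mouse gets 1 mg in total, roughly 20 mg/kg per injection for a 25 g animal, which is a light induction regimen. Tamoxifen and its active metabolites largely clear over days to a couple of weeks, whereas the deletion is permanent and the livers are collected after ten weeks of fat feeding. By then the diet will be the main driver of liver fat, and any lingering shift from the injections will be shared. Oil-injected groups would measure that shift, but I don't need them for this comparison.

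I'll report triacylglycerol per gram for each mouse, with the fold difference and its confidence interval, and use Nile red to show that the extra lipid lies in hepatocyte droplets.

Yes, with deletion confirmed, I can attribute the doubling to hepatocyte Snail1 loss and conclude that Snail1 restrains liver fat accumulation in males on this diet.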